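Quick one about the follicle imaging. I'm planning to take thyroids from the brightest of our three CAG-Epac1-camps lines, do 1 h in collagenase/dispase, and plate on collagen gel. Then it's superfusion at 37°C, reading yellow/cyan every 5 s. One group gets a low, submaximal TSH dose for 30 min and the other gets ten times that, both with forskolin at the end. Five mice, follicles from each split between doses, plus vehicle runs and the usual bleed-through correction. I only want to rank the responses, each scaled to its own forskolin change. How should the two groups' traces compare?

Epac1-camps opens when it binds cAMP, reducing energy transfer from CFP to YFP, so yellow/cyan falls as cAMP rises. TSH raises cAMP through its receptor and Gs, while forskolin stimulates adenylyl cyclase directly and should take the sensor near the end of its range. Scaling to that change largely removes differences in dynamic range between follicles.

Both groups should therefore show a falling ratio within a few minutes, with the tenfold dose falling faster and further. The response should then level off, perhaps with some recovery during the 30 minutes. Forskolin should give a clear additional drop after the low dose and a smaller one after the high dose, while vehicle traces stay nearly flat until it arrives.

The sensor could saturate at the high dose, but with the low dose submaximal, that would only compress the gap and leave the order intact. Measured from the pre-TSH baseline, the high-dose response should be the larger fraction of the full forskolin change, though by much less than tenfold.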